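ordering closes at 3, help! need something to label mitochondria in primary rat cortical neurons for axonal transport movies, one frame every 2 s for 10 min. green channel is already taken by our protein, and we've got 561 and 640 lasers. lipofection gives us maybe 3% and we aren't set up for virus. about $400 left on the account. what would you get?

Get MitoTracker Deep Red FM. It suits your 640 laser, stays well clear of green and needs no transfection. One pack should last many experiments, but check the price with shipping fits your $400. If it doesn't, or it's out of stock, order TMRM for the 561, which is usually much cheaper.

Make a 1 mM stock in dry DMSO and stain at 25 nM for 15 to 20 minutes at 37 °C. Save conditioned medium beforehand and return the neurons to it after two gentle, warm washes. Start with low laser power and 100 ms exposures, and run one full 300-frame test. If mitochondria round up, lose contrast or move less than in a fresh field, reduce the light and dye.

Use TMRM at 10 to 20 nM and leave it in the bath. Both dyes need membrane potential to load, so damaged mitochondria can be underrepresented.

The catch is that dyes label every cell, so you'll need isolated axons or your green signal to trace them. If your cultures are dense, or you already lipofect the green protein, order a mito-DsRed2 or mito-mScarlet plasmid from Addgene as well, budget permitting. Your 3% is plenty for transport movies, since sparse labelling lets you follow one axon from its soma and assign direction.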